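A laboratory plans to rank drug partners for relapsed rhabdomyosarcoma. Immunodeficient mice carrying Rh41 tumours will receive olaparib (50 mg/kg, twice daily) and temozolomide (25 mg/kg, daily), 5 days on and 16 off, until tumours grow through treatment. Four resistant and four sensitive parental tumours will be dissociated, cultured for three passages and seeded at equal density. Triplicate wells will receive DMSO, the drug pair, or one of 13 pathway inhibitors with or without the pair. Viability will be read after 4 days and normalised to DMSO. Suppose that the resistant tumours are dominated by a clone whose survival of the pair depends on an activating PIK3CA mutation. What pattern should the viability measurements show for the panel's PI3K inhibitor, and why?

The first consideration is whether the resistant clone survives the move into culture. Three drug-free passages could erase a reversible adaptation, but a PIK3CA mutation is inherited. A dominant clone would need a substantial growth disadvantage to be displaced so quickly, whether by other tumour cells or by mouse stroma, and nothing here suggests one.

A second possibility is that growth factors in the medium activate PI3K in both groups and obscure the difference. This could narrow the gap, but it would have to protect parental cells almost as well as the mutation does. That is unlikely to be complete, and the inhibitor would still block the protective signal, provided it covers the alpha isoform at the dose used.

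Finally, normalising to DMSO means that low combination viability could simply reflect inhibitor toxicity. This would hide an interaction only if the inhibitor alone killed nearly everything. The single-treatment wells reveal that and supply the necessary comparison. For illustration, viabilities of 0.9 with the pair and 0.7 with the inhibitor predict 0.63 for independent action, so 0.25 would indicate sensitisation.

The expected pattern is therefore resensitisation. Resistant cultures should remain near DMSO viability with the pair, show a variable, probably partial reduction with the PI3K inhibitor alone, and fall sharply with all three drugs, towards the level of treated parental cells. Parental cultures should already respond strongly to the pair and gain less from the inhibitor. The inhibitor should rank among the best partners because it removes the survival signal that lets the resistant clone tolerate the DNA damage.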